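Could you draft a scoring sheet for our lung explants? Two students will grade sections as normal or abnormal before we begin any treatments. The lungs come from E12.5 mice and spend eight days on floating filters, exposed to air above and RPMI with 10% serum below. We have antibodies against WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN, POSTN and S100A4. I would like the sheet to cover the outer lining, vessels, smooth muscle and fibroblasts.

Leave the outer lining out of the grade for now. Healthy lungs cultured this long may not show the WT1 or ALDH1A2 border seen in embryos on any surface, so requiring one would have your students failing good specimens.

Use this provisional sheet:

- For mesothelium, enter "not assessable". Missing, patchy or misplaced signal carries no penalty.
- For vessels, look for an EMCN-positive network. Omit KDR, which can fail while endothelium persists.
- For smooth muscle, look for ACTA2 or TAGLN around airways.
- For fibroblast matrix, look for POSTN resembling its distribution in vivo. S100A4 can identify fibroblasts, but don't demand its full embryonic pattern.

These expectations rest on sparse, descriptive evidence, so confirm them in independent untreated day-eight explants. Put uncultured E14.5 lung in the same staining run to show that the antibodies work. Retain each marker only if it consistently labels the right structure, and restore the lining category only if it meets that standard.

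Finally, give both students coded controls. If they grade those as abnormal, revise the sheet.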